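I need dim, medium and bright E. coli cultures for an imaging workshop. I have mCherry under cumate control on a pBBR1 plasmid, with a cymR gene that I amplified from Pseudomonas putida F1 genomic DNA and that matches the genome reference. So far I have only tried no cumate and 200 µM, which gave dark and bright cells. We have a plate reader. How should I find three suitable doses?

An ordinary titration of your present plasmid will do. Cumate circuits on pBBR1 can need rebuilding when they use the evolved repressor CymR^AM, whose S110G and A171V changes raise background and leave less room for intermediate doses. Your gene matches native cymR, so it has neither change and there is nothing to revert.

1. Grow three overnight cultures from separate colonies with the plasmid's antibiotic. Dilute them to the same starting density in the medium you will use at the workshop.

2. Prepare twofold cumate dilutions from 200 µM down to about 3 µM, plus a solvent-only condition. Keep the solvent concentration equal throughout. Include medium blanks and cells without mCherry to show autofluorescence.

3. Induce all cultures in early exponential growth, then follow red fluorescence and OD600. Choose one reading time that allows mCherry to mature and suits your workshop schedule. Use a single gain setting that keeps the brightest wells on scale.

4. Subtract the medium blank from both measurements, and divide the corrected fluorescence by the corrected OD600. Plot this value against dose. If the top of the curve is still climbing, add higher concentrations.

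5. Pick doses giving roughly 10%, 50% and 90% of the rise from the solvent-only level to the plateau. If a target falls in a large gap between points, test a few concentrations within that gap. Check that growth is similar at all three doses.

6. Rehearse with the actual tubes, volumes and timing, since aeration affects both growth and mCherry maturation. Image the three cultures at one exposure. The dim cells should be visible above the nonfluorescent control, and the bright cells should not saturate the camera.

Once the three are easy to tell apart, record the doses and induction time and use them on the day.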